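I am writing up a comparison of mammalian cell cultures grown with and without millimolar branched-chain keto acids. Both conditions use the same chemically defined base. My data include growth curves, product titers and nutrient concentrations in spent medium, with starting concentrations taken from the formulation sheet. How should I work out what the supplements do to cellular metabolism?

A spent-medium concentration reflects what was originally mixed in, what reacted away, and what the cells consumed or released. The formulation sheet gives only the first of these. Around 10 mM, keto isoleucine may eliminate half or more of the riboflavin before culture begins, though the evidence is only semi-quantitative. Thiamine remains essentially intact despite some adduct formation.

Start by remaking each medium exactly as you used it and measuring its riboflavin, with standard addition to control for matrix effects. Check pH, osmolality and keto acid content too. Follow cell-free aliquots through your real storage and incubation schedule.

Next, replace the sheet values with those measurements. For steady-state perfusion, multiply the inlet-minus-outlet concentration by the perfusion rate, subtract the chemical loss rate within the vessel, and divide by viable cell density. Otherwise, vitamin that never reached the cells will appear as uptake.

Finally, if riboflavin differs beyond assay variability, repeat the comparison with it restored and verified, since a shortage could mimic a metabolic effect of the supplement. If it matches throughout, skip that repeat.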